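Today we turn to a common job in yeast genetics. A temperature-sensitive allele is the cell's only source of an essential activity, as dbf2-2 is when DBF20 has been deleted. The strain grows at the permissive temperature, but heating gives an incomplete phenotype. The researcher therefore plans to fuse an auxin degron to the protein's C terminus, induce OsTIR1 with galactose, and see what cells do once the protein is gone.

A hasty researcher would take whatever colonies came up for the intended strain, and might spend months studying a mistargeted cassette or a suppressor. Correctly tagged dbf2-2 dbf20Δ cells are inviable before anything is induced, because the tag further impairs a protein that was barely adequate. Cutting three miniAID repeats to one does not save them.

The remedy is to ease the essential downstream step beforehand. First introduce dominant CDC14-TAB6-1, which loosens the nucleolar hold on Cdc14, and verify it by sequencing. Only then add 3×miniAID, selecting at 25°C and confirming that the temperature-sensitive mutations survived recombination. This strain grows efficiently, yet galactose plus auxin still stops it proliferating. Verify that by spotting at 30°C, and measure protein loss by western blot. Every control needs the bypass, since Cdc14 itself changes phosphorylation.

The evidence covers this genotype in W303. For another allele, tag a diploid heterozygous for a bypass and dissect tetrads to see whether tagged spores need it. You will need a known suppressor that leaves your process measurable.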